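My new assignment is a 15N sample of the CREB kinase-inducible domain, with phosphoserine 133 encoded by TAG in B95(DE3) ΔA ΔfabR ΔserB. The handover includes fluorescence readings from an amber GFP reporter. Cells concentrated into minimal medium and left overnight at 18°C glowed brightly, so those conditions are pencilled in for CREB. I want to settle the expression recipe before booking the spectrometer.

Bright readings arise whenever ribosomes get past TAG, whichever residue they insert. These cells have no release factor 1, and under dense, cold conditions near-cognate misreading can leave as little as a tenth of the product phosphorylated.

I will therefore start thin and stay warm. My starter goes 1:100 directly into labelled Celtone complete, gets 1 mM IPTG at OD600 0.6–0.8 and expresses at 37°C, or down to 25°C if solubility demands. That should give around 80–90% phosphoserine. The evidence across sites is thin, so I will verify purified CREB by Phos-tag.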